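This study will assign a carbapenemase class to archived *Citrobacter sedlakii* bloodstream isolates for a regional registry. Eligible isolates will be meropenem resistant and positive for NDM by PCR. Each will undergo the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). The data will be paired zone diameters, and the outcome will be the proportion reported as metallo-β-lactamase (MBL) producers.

The standard interpretation will apply. A positive eCIM needs further confirmation when no MBL gene has been found, because meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can be positive in both tests without an MBL. Our isolates belong to that species, but they carry NDM and resist meropenem. A positive eCIM will therefore agree with an identified MBL.

1. For each isolate, we will prepare two tubes of 2 mL tryptic soy broth and add 20 µL of 0.5 M EDTA to one, giving about 5 mM.

2. Each tube will receive a 1 µL loopful of fresh growth and a 10 µg meropenem disk, followed by four hours at 35°C.

3. We will transfer the disks to Mueller-Hinton agar freshly swabbed with a 0.5 McFarland suspension of *E. coli* ATCC 25922, then incubate for 18 to 24 hours at 35°C.

4. Every run will include NDM, KPC and carbapenemase-negative controls. A run with a failed control will be repeated.

5. We will read the mCIM first. A zone of 6 to 15 mm, or 16 to 18 mm with pinpoint colonies, is positive. A clear zone of at least 19 mm is negative. Other results are indeterminate and will be retested.

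6. The eCIM will be interpreted only after a positive mCIM. It is positive when the zone with EDTA exceeds the zone without it by at least 5 mm. Isolates whose phenotype disagrees with their PCR will be checked for purity, retested and listed separately.

7. We will divide the number positive in both tests by the number tested and give a 95% confidence interval.

Additional inhibitor testing and sequencing are unnecessary for concordant isolates. Each will be entered in the registry as an NDM-type MBL producer.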